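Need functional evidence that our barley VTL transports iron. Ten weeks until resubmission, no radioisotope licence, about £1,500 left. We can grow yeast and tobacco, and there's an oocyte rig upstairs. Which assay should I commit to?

Commit to complementation of the iron-sensitive yeast ccc1 knockout, backed by iron measurements by ICP-MS. It is the standard assay for this family, needs no isotopes and fits your budget.

- In weeks 1 to 3, obtain the knockout and its parent in the W303-derived DY150 background, even if you must ask another lab, because VTLs that rescue in DY150 can show no rescue in the deletion collection strain BY4741. Book the ICP-MS and clone the VTL into a galactose-inducible vector such as pYES2. Make untagged and GFP-tagged versions, since tags can impair activity. Include empty vector in knockout and parent, with CCC1 or Arabidopsis VIT1 as the positive control.
- In weeks 4 and 5, pregrow three independent transformants in raffinose and spot tenfold dilutions from OD600 0.2 onto SC-Ura with 2% galactose and 0, 3, 5 and 7.5 mM FeSO4. Score against the empty-vector knockout after three to five days at 30°C, as rescue may be partial. Use fresh, filter-sterilised iron added to cooled agar, because oxidation weakens selection.
- In weeks 6 to 8, grow induced cultures with sublethal iron, around 0.5 mM, wash with cold EDTA and then water, and measure iron per dry weight. Isolated vacuoles give stronger evidence, if someone nearby can help prepare them. Image the GFP fusion in yeast and in tobacco with a tonoplast marker.

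That leaves two weeks for repeats and writing. Allow roughly £500 for strains and reagents and £600 for analysis, subject to a local quote.

If there is no rescue by week 5 and you had to start in BY4741, retest in DY150 first. If it fails in DY150, try lower iron, check expression and localisation, then try a codon-optimised gene. If the protein sits at the plasma membrane, test uptake by rescue of fet3 fet4 yeast on low iron. If yeast won't express it, measure iron in infiltrated, iron-fed tobacco leaves, although this is noisier and less direct.

I would use oocytes only if the reviewers demand kinetics and the group upstairs already measures metal transport, as a tonoplast protein may never reach the surface. Rescue, iron accumulation and localisation together would justify writing that your VTL mediates vacuolar iron sequestration.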